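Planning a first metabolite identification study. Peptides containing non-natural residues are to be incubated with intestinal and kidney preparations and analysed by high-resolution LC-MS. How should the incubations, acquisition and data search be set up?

I'd run a short time course in each matrix, acquire untargeted data and search for hydrolysis products first.

1. Incubate 10 µM peptide at 37°C and pH 7.4 with intestinal and kidney S9 or homogenate at 0.5 to 1 mg protein/mL, prepared without protease inhibitors. Use brush border membranes to focus on surface peptidases, and add pancreatin at pH 6.8 for oral candidates.

2. Sample at 0, 15, 60, 120 and 240 minutes in low-binding tubes. Include peptide-free matrix, heat-inactivated matrix, peptide in buffer and a labile positive control.

3. Quench with three volumes of cold acetonitrile containing 1% formic acid, spin and dilute with water. Check recovery first, and avoid drying completely.

4. Use C18 with 0.1% formic acid and 2 to 60% acetonitrile over 25 minutes, diverting little so polar fragments survive. Acquire positive-ion scans over m/z 150 to 2000 at 30,000 resolution or better, with data-dependent MS/MS and stepped collision energy. Include singly charged precursors, which proteomics defaults exclude.

5. Define each non-natural residue by formula in Skyline or your vendor's software. Search all subsequences within 5 ppm, allowing oxidation and deamidation, then compare against controls for unexpected products. Diagnostic ions from non-natural residues help find these. Even an all-D peptide may lose uncapped terminal glycines to intestinal peptidases, because glycine is achiral. This isn't universal, so check for losses of 57.02 Da at either end, without assuming the main fragment will match the L form's.

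Prioritise peaks that grow with time, and suspect in-source fragmentation if they coelute exactly with parent. Confirm major metabolites with synthetic standards, because MS responses differ and mass cannot distinguish D from L.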